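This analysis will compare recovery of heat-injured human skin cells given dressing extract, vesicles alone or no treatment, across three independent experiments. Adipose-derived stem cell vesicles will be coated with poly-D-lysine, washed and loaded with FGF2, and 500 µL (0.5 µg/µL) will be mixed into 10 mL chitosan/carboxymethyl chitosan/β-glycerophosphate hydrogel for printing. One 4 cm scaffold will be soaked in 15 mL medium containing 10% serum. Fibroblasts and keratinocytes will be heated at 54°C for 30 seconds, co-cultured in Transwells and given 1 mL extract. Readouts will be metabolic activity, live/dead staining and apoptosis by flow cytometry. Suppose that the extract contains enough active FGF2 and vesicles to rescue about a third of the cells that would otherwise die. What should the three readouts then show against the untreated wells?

The extract will carry more than vesicles and FGF2, because β-glycerophosphate washes readily out of these gels and free poly-D-lysine can damage membranes. Could either harm the cells enough to hide their recovery? The vesicles are washed after coating, diluted about twentyfold into the gel and diluted again during extraction, so very little free polymer should reach the wells, and serum proteins will bind much of that. Assuming a scaffold of roughly 1–2 mL, soaking it in 15 mL dilutes the glycerophosphate about tenfold, leaving a modest rise in osmolality that cultured skin cells generally tolerate. Any residual stress would also tend to shrink the benefit slightly and would be unlikely to create one. Leaching should therefore not change the reading, and all three assays should favour the extract.

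Live/dead staining should show more live cells and about a third fewer dead ones. For illustration, if untreated wells are 55% live and 45% dead, extract wells should be roughly 70% live and 30% dead.

Flow cytometry, with floating and attached cells pooled, should show a similar gain in the viable population. With annexin V and propidium iodide, this means more double-negative cells and smaller early and late apoptotic fractions. Cells killed outright by the heat will remain dead in every group.

Metabolic activity should rise roughly in proportion to the number of survivors, which in this example is about 25–30% above untreated wells. The gain may be larger at later times because FGF2 also promotes proliferation. Milder injury would give a smaller difference, since there would be fewer cells to rescue.

Each independent experiment will count as one replicate, with vesicles alone showing how the complete dressing compares with that component. Higher metabolic activity, more live cells and less apoptosis across the three experiments will be read as protection of heat-injured skin cells by the extract.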